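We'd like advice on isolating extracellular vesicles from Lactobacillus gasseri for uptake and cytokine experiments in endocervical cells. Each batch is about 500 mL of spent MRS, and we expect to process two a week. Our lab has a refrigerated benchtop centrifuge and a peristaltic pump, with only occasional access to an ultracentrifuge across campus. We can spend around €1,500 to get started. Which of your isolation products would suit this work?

I don't sell products, but I'd suggest 100 kDa tangential flow filtration followed by size exclusion chromatography, which uses your pump and needs no ultracentrifuge. A reusable Sartorius Vivaflow cassette, an Izon qEVoriginal 35 nm column and Amicon Ultra-15 concentrators should come close to your budget. Get quotes, and check that your pump can deliver roughly 200 to 400 mL/min.

Clear the culture at 4,000 to 10,000 g for 20 minutes at 4 °C, then filter through 0.45 and 0.22 µm PES. Concentrate to about 30 mL, wash with five volumes of PBS, and reduce to 0.5 mL in a 100 kDa spin concentrator. Load the column and pool the early, particle-rich fractions. Allow most of a day, and store sterile-filtered, single-use aliquots at -80 °C.

If money is tight, pack your own Sepharose CL-2B columns. If the pump is too slow, Centricon Plus-70 units work with repeated loading, provided they fit your rotor. Save the ultracentrifuge for an occasional density gradient to confirm that activity follows the vesicles, and avoid precipitation kits, which carry over broth components.

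MRS itself contains particles and immunostimulatory material, so process uninoculated broth identically as your cytokine control. Dose by particle count if possible, and include a dye-only control for uptake, since lipophilic dyes can form vesicle-sized aggregates.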